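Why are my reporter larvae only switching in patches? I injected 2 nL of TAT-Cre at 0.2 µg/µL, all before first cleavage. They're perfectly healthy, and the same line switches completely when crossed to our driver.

Most likely you're delivering too little Cre, since the driver cross clears the reporter and your timing is right. Your 0.4 ng is in the mosaic range, and full switching takes about 1 to 2 ng, probably because injected protein is never replenished. Keep your 2 nL and load 0.5 to 1 µg/µL.

Aim into the cell itself, because protein delivered to the yolk may reach the blastomeres late or unevenly. Also consider lost activity: thaw a fresh aliquot, dilute just before use, and keep it on ice.

Lots and reporters may differ, so split one clutch between your current mix and fresh protein at 0.4, 1, 2 and 5 ng. Improvement at the same dose implicates the old mix. Take the dose giving the most healthy, fully switched larvae, backing off if deaths or malformations exceed those in mock-injected siblings. Score at four days for even red and loss of the original colour.

If patches persist, try about 300 pg of codon-improved Cre mRNA, or use the driver cross, with the driver as mother, when every cell must switch.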